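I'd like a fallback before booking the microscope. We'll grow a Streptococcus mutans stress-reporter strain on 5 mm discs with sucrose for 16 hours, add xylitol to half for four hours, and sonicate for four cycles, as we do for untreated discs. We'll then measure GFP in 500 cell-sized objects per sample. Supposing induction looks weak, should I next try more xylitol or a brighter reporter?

Before either, ask whether the preparation delivers individuals equally well from both groups. Anything still joined is treated as a single object with pooled contents. That is probably why some sorted white blood cells appear to contain haemoglobin RNA: a red cell comes along, and the two are sequenced as one.

In your images, joined bacteria would become one oversized object and fail the size filter. Xylitol makes established biofilms of this kind resistant to sonication within four hours, apparently by inducing GbpC, a lectin that binds cells to the surrounding glucan. A routine adequate for untreated discs then leaves large aggregates. The cells responding most strongly may be inside them, so your 500 could make a good response look feeble.

Your next move should be to recalibrate dispersal on the xylitol discs. Put pilots from each group in 750 µl of buffered saline and try 4, 8, 12 and 16 ten-second cycles in an ice-cold cup horn. With the size filter off, check three or more transmitted-light fields for the proportion of cell area in anything bigger than a pair. Take the shortest routine that brings treated samples down to the control level, make sure it spares control fluorescence and viability, and remeasure both groups with it.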